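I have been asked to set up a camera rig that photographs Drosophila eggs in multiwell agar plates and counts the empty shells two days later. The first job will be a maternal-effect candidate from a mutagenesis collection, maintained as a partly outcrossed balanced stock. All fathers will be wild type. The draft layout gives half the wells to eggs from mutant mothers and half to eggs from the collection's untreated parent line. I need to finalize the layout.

A camera cannot fix a low baseline. One Zuker *bw; st* parent hatches only about half its eggs, against over four-fifths for partly outcrossed balancer heterozygotes, and ours could be similar. If it falls short, I will stage timed embryos with and without the eggs that have not completed cycle 1, filtering every genotype alike. That can expose a later mutant delay, though it discards earlier effects and cannot give the mutation's share of hatching loss. I will give a third of the wells to heterozygote mothers and compare the two controls first.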